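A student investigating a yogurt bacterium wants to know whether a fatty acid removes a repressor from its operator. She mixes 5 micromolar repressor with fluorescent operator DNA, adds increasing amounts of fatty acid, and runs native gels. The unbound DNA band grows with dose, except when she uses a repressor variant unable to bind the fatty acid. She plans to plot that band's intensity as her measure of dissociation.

**Question 1. Why are the plot and the variant insufficient?**

DNA can be free, in a soluble complex, or caught in aggregates that never enter the gel. If the fatty acid keeps the repressor from precipitating with DNA, free DNA rises with dose even when operator affinity barely changes. Dissociation and solubilization both require fatty acid binding, so the variant fails to respond under either explanation.

**Question 2. How can she trace the source of the unbound DNA?**

She should first titrate repressor against the operator and unrelated DNA of similar length. If both vanish or lodge in the wells without discrete bands, nonspecific aggregation is likely.

The central task is to account for all the DNA. Using equal inputs and images that include the wells, she measures free DNA (F), discrete complex (C), well signal (W) and smear (S). She divides each by the DNA-only lane's total, because a lane's own total omits whatever was lost. The missing fraction is 1 − F − C − W − S. If C falls as F rises, dissociation is plausible. If C stays level while W or the missing fraction falls, she should suspect solubilization.

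She then inspects repressor alone and with DNA, each with and without fatty acid, for cloudiness or pellets, and repeats this with the variant. Comparing supernatant signal before and after centrifugation catches invisible aggregates.

**Question 3. What would justify reporting weaker binding?**

She needs full titrations in cleared solution, for example by microscale thermophoresis, with no fatty acid, saturating fatty acid, and a nonbinding analogue. If clearing removes much material, her nominal concentrations are wrong, and she should use less protein or adjust salt or detergent. The ratio of Kd with fatty acid to Kd without must show an increase clearly exceeding replicate uncertainty and the analogue's effect. An unchanged Kd would still leave room for regulation in cells through other sites or partners.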